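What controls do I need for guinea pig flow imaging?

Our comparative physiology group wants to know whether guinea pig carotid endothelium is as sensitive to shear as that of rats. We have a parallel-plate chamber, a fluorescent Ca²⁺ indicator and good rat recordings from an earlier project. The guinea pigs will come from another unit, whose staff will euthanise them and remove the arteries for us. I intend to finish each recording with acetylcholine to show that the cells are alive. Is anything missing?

An artery can respond well to acetylcholine and yet have lost its flow response because of how the animal was killed. In rat carotids, Pentoject leaves very few cells responsive to shear, even after washing, whereas Euthatal, another pentobarbital brand, spares them. Flow is thought to release acetylcholine from the endothelium itself, so adding it skips the vulnerable stage. You could therefore report a drug effect as a species difference.

The evidence is limited to young adult male rats in one laboratory, and the role of excipients is unsettled. For guinea pigs, you will have to check directly.

1. Arrange rising CO₂ for both species if your veterinarian approves, using the authorised fill rate. Have death confirmed by an approved route that protects the carotids, for example femoral exsanguination.
2. Obtain the euthanasia method and complete drug history for every animal, including your earlier rats. Any pentobarbital entry needs its brand, manufacturer, batch and excipients.
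3. Should the unit require pentobarbital, begin by comparing flow responses in a few animals against CO₂ or an approved non-barbiturate alternative. A new product needs a new comparison. Merely giving both species the same one might suppress both.
4. Perfuse with freshly made physiological saline containing 5 mM glucose and 2 mM pyruvate, since rat peaks shrink by around a quarter without the latter.
5. Start near 2–2.5 dyn/cm², without agonist. Work out shear from 6ηQ/(wh²), where η is viscosity (poise), Q is flow (cm³/s), w is channel width (cm) and h is fluid depth over the endothelium (cm). In rats, expect almost all cells to respond on runs 20 minutes apart.
6. Keep 100 nM acetylcholine as its own test, and give the percentage responding to each stimulus.

When neither works, look for dissection damage or weak loading. When acetylcholine alone works, rule out faulty perfusion and the euthanasia agent before calling guinea pigs less sensitive.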